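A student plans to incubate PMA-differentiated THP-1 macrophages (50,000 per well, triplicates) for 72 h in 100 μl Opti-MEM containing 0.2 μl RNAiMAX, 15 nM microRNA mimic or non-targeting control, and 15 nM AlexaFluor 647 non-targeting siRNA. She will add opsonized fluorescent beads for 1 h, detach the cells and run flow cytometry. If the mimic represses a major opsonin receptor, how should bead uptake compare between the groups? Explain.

The outcome depends first on whether enough mimic reaches the cells. Each RNA amounts to 1.5 pmol per well, or roughly twenty million molecules per cell. The labelled siRNA shares the lipid and may compete for Argonaute, but 3 pmol in total with 0.2 μl RNAiMAX is lean rather than unworkable. Repression needs roughly hundreds to thousands of loaded copies per cell, so even 0.1% cytosolic delivery leaves a margin. Equal amounts of tracer might weaken repression somewhat, but are unlikely to abolish it, and both groups carry the same RNA load.

Existing receptor must also disappear. With a rough protein half-life of one day, 72 hours allows two to three half-lives after repression begins. Differentiated THP-1 cells barely divide, so growth will not dilute the mimic appreciably during that period.

Finally, uptake could saturate. One hour allows several engulfment events, and a large bead excess could make almost every cell positive in both groups. That would compress the difference in percentage positive, although bead fluorescence per cell should usually still distinguish them. Nothing given suggests such an excess.

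Mimic-treated cells should therefore take up fewer opsonized beads than controls, because fewer receptors mean less binding and weaker signalling for engulfment, provided the beads carry that receptor's opsonin. Among live AlexaFluor 647-positive cells, with a spectrally distinct bead dye, both the bead-positive fraction and mean bead fluorescence should fall. The reduction should be partial, since repression is incomplete and other receptors remain.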